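It is easy to misread "fully repressed" as "silent". In engineered bacteria, T7 promoters keep working even at saturating repressor, and stronger promoters leak more, so a model with one shared background overstates repression. In general, what survives a shutdown can differ from source to source.

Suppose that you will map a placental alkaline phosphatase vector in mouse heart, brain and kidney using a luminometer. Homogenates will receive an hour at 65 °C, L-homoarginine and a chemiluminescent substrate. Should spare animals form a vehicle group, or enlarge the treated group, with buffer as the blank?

A common blank presumes that suppression brings every sample to one floor, although richer sources may keep more activity. Organs here correspond to the different promoters, and one with more surviving native phosphatase would falsely appear to express reporter.

Choose the vehicle group. Mouse kidney can stay highly active after both treatments in the fluorescent assay, so suspect the same with this substrate until you have measured it.

1. Process every organ from several vehicle mice beside the treated samples.
2. Normalize to protein and subtract the vehicle mean organ by organ.
3. Stain reserved tissue, including vehicle samples and a known positive.
4. Regard high kidney activity as probable background unless it exceeds vehicle and is confirmed by staining or reporter mRNA.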